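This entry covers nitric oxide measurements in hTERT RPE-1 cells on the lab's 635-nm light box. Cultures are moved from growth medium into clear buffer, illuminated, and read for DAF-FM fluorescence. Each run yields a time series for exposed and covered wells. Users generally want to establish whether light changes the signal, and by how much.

1. **Make the exposure buffer from DPBS, 8 mM sodium pyruvate and 5 µM DAF-FM diacetate.** This choice matters most. Pyruvate supports a light-induced gain of roughly 15%, whereas saline alone can abolish it and succinate can produce a loss of roughly 20%.
2. **Pilot pyruvate, no substrate and any replacement fuel together.** Support for those figures is limited to one line, wavelength and probe. Glucose and arginine are untested substitutes.
3. **Include foil-covered shams for every buffer on each plate.** Fuel alone can shift the baseline severalfold.
4. **Start at 0.8 mW/cm² for 60 minutes at 37°C.** Vary dose by duration, since irradiance affects signal per joule.
5. **Read at once and for several hours.** The signal is cumulative, so rates come from slopes.
6. **Record raw values and 100 × (exposed − sham)/sham by buffer and time.** Small baselines exaggerate percentages.
7. **Run a nitric oxide scavenger and illuminated cell-free dye.** These reveal nonspecific fluorescence.
8. **Repeat dim, flat or negative runs with pyruvate before altering the dose.** The fuel may be responsible.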